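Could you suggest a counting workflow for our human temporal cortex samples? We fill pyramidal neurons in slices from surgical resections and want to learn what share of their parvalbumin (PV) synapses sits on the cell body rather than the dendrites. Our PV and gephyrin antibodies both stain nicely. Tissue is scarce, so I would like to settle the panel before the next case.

The natural first move is counting PV–gephyrin pairs, but that risks understating the somatic share. Limited mouse evidence suggests gephyrin misses a fifth to a third of somatic PV synapses, versus a tenth on dendrites. Instead, count PV boutons containing VGAT that appose GABA-A receptor α1 on your cell, regardless of gephyrin. Human tissue needs its own calibration, so reserve some for correlative electron microscopy and measure the fraction detected in each compartment. Subtract chance appositions, then divide each compartment's count by its fraction before calculating shares.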